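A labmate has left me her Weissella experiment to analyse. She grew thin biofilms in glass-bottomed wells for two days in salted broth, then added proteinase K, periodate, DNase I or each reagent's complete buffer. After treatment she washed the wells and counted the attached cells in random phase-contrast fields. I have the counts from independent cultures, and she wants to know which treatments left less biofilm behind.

Could the readout mislead me? With crystal violet, protease or periodate can raise the signal, possibly by loosening cells that remain attached and take up extra dye. But she counted cells directly, so dye uptake plays no part. I'll do the ordinary analysis, averaging fields within each culture, dividing treated counts by their buffer controls and reporting confidence intervals. Fewer cells means less attached biofilm. That goes for DNase too, which can act on a film this old in salty broth. I can take these counts at face value.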